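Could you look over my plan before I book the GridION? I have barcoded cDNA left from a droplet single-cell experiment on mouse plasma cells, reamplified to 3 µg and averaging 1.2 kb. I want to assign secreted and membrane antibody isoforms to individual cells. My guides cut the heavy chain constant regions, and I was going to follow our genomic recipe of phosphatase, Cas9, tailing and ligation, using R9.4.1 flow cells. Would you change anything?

Short cDNA is crowded with 3′ hydroxyls that survive phosphatase. These seem to pick up adapters, leaving over half your pores showing adapter alone. Before your recipe, give 2 µg two hours at 37 °C in 50 µL transferase buffer containing 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂. Heat-inactivate and bead-purify. After cutting, remove Cas9 with thermolabile protease, then inactivate that too; this exposes the shielded ends for about four times the output. Validation is sparse, so pilot one library and confirm that adapter-state pores almost disappear.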